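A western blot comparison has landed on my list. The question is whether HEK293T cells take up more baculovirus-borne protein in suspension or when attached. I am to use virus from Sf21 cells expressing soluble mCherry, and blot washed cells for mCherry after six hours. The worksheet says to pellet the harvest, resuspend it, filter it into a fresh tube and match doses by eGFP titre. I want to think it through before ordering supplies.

The words that catch my eye are "filter it into a fresh tube", because they come after the pellet. Filtering concentrated, passively loaded virus severely reduces mCherry delivery to HEK293T cells, while its eGFP titre barely moves. A blot depends on delivered protein just as flow cytometry does. I could match the titres perfectly and still be comparing two faint bands.

The filter belongs earlier. I will remove cells at 4,000 × g for 10 minutes, run the dilute supernatant through 0.45 µm PVDF, and then spin at 80,000 × g for 90 minutes. Each 35–38 mL gives a pellet to resuspend in 1 mL of ice-cold sterile PBS, pH 7.4. With no last barrier against contamination, I need sterile tubes and aseptic transfers.

My stock record should include the six-hour mCherry band beside the titre, since the titre speaks only for DNA delivery. I will order filters for the dilute harvest, cross out the later filtration, and dose both suspended and attached cells from one unfiltered concentrate.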